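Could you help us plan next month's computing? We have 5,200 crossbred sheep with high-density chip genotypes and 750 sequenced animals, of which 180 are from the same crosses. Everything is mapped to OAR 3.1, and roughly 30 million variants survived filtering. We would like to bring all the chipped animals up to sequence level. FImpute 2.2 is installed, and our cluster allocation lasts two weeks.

Spend the first day finding stretches where sequence variants are crowded and chip markers scarce. Haplotypes are hard to tell apart there, and submitting all 30 million variants could lose you a whole chromosome's run over a few megabases. Hunting for the cause afterwards would eat into your allocation.

1. Divide each chromosome into consecutive 1-Mb bins and tabulate both kinds of site. Mark bins well below the chromosome median for chip markers, particularly if they are well above it for sequence variants. No threshold has been established, and some marked bins will be fine.

2. Take 70–74 Mb of chromosome 10 out of the reference genotypes, target genotypes and map, then reindex the markers. This precaution has limited support and is specific to your assembly and software version, so see whether your table agrees.

3. Leave other suspect regions in, with warnings attached. These include the major histocompatibility complex near 25–28 Mb on chromosome 20, chromosome ends, and parts of chromosomes 4, 7, 14 and 21.

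4. Launch the jobs. Should one die, cut its worst marked block and resubmit before requesting more memory.

5. Cross-validate in five folds, each time taking 36 of your 180 crossbreds out of the reference and reducing them to chip markers. Graph the mean correlation of imputed with sequenced genotypes for each bin. Associations in bins under roughly 0.7 are unreliable, however good the chromosome average looks. Record the cuts as untested.

6. If time permits, try Eagle and then Minimac3. This slower route is likelier to finish and gives comparable calls with slightly better dosages, though it won't rescue accuracy in the chromosome 10 block. Retain R² above 0.4 initially, and adjust after plotting validation accuracy by R² class. Expect to lose around a third of intergenic and two-thirds of missense variants, so save the rejects for any causal mutation search.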